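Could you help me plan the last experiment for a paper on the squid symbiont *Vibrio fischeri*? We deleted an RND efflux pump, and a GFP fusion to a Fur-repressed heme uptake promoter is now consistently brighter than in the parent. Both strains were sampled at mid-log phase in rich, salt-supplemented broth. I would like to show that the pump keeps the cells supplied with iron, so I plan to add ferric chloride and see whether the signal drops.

First establish what else controls that promoter. In efflux-deficient *V. cholerae* growing in LB, the heme receptor gene *hutA* rises through the envelope stress regulator CpxR while other Fur targets stay unchanged. Adding iron turns Cpx off, as does removing siderophore synthesis, so your signal could drop under either explanation. That evidence comes from one background, and you will need to test your species.

1. Measure at least three more Fur targets from separate operons under identical conditions, and calculate each mutant-to-parent ratio.
2. Delete *cpxR* in both strains and repeat the measurements in all four. These first two steps matter most.
3. Follow Cpx activity with a *cpxP* fusion.
4. Confirm that the reporters respond to chelation, including without CpxR. Start near 130 µM dipyridyl for an hour, with and without equimolar iron.

If several targets remain elevated without CpxR, you have support for Fur derepression. If only your original fusion rises and the difference vanishes without CpxR, report Cpx induction with no evidence of iron limitation in this broth.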